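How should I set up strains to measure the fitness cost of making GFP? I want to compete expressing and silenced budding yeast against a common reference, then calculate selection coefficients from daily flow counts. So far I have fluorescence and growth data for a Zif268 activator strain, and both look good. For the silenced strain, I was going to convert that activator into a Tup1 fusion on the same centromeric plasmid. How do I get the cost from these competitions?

The usual approach is to reuse the proven binding domain and subtract the two selection coefficients, but that assumes the repressor itself costs almost nothing. Zif268–Tup1 can impair growth so badly that you get no colonies to pick, even at moderate expression. The Sin3 C-terminus is no escape. Zif268's nine-base site occurs throughout the genome, so the fusion probably silences needed genes, a harm your activator could never reveal. Any survivors would confound your estimate.

Use TetR, whose longer operator makes stray binding less likely. Express TetR–Tup1, with an SV40 nuclear localisation linker between them, from the HAC1 promoter. Control GFP with a TEF1 promoter containing four tet operators. Check that the cells are mostly dark and that 50 µM tetracycline relights them.

Then compete this strain with and without tetracycline, taking each selection coefficient as the slope of ln(test/reference) against generations. Distinguish the competitors with a separate marker. Normal colony growth does not exclude a small burden, so repeat with a repressor-carrying strain lacking GFP, and subtract its difference between conditions from yours.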